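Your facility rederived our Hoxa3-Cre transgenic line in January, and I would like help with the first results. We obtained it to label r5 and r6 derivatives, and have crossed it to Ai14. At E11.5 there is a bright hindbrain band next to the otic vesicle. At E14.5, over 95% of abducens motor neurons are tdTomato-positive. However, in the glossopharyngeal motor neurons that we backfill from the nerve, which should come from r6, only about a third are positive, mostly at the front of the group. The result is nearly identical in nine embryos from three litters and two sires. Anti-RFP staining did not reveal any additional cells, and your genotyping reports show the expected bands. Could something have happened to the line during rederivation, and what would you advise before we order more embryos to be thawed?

Rederivation is unlikely to be the cause, and I would hold off on thawing. Although described as an r5/r6 driver, this transgene covers r5 and rostral r6 but misses caudal r6. That fits your near-complete abducens labeling (r5) and the consistent pattern across sires, and more embryos would reproduce it. Genotyping cannot tell you where the boundary lies.

1. Most likely, your negative glossopharyngeal neurons come from caudal r6. A bright band beside the otic vesicle does not establish full coverage. Report negative cells as "not derived from r5 or rostral r6, with caudal r6 untested."
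2. The backfill may also include more caudal neurons, through an r7 contribution to the nerve or dye reaching the vagal roots. Repeat with a small application to the glossopharyngeal nerve, well clear of the vagus.

The exact edge may vary with reporter and background, so stain E10.5 hindbrains for Hoxb4, whose anterior limit marks the r6/r7 boundary, and Islet1 for motor neurons. An unlabeled gap between tdTomato and Hoxb4 confirms incomplete r6 coverage. If the domains meet and r6 motor neurons are positive, look to the backfill.

Also ask the donor lab for images of the original caudal boundary. Only a clear difference with a comparable reporter would justify another thaw. For all of r5 and r6, use MafB-Cre with Ai14, validated the same way, bearing in mind that it can also label microglia, other macrophages and later MafB-expressing neurons. If it labels the rest of your backfilled group, that supports a caudal r6 origin.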